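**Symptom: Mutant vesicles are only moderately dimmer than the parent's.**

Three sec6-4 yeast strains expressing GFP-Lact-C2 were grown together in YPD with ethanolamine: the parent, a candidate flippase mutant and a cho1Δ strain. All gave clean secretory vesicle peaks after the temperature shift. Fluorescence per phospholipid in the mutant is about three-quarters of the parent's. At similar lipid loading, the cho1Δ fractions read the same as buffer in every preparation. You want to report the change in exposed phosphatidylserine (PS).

Most people would first divide the mutant's fluorescence per phospholipid by the parent's, and here that gives the right answer.

That ratio misleads when vesicles fluoresce even without PS. Such background depends on the growth medium and may reach roughly two-thirds of the parent signal in synthetic medium, although that estimate is provisional. It adds to both readings and makes a severe loss look mild. Relative exposure must then be calculated as (r − b) / (1 − b), where r and b are the mutant and PS-free signals as fractions of the parent's.

Your cho1Δ strain cannot make PS, carries the same probe and grew in the same medium, and its vesicles read no higher than buffer. Thus b is effectively zero, and the formula reduces to r.

Calculate the ordinary ratio for each independent preparation, test the mutant against both controls, and report about 75% of normal exposure with its uncertainty. Before attributing the decrease to reduced flipping, measure total vesicle PS to check for reduced supply.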